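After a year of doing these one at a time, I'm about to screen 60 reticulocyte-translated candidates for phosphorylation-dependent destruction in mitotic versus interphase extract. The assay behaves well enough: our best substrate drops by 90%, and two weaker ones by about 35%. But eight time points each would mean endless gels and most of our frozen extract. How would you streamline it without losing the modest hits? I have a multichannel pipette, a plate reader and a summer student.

I'd drop the time courses and screen small pools at one late time point, with duplicates. For a 35% loss, replication is worth more than kinetics.

1. Translate the candidates separately with 35S-methionine, using one lysate lot, and run each once to check size and yield. Combine them into 15 pools of four, with similar intensities and enough spacing for mitotic shifts. Run messy translations alone.
2. Add a stable labelled protein of a distinct size to every pool, so you can correct for pipetting and loading.
3. Make mitotic and interphase extract from one batch, with cycloheximide in both. Use the multichannel to add 1 µl of pool to 9 µl of extract in PCR strips, since too much lysate weakens the extract.
4. Take one zero sample per pool, then stop duplicate mitotic and interphase reactions when your weak substrates show their clearest difference, probably at 90 to 120 minutes. That makes 75 lanes rather than 960, and uses under 1 ml of extract before controls. Include a strong and a weak substrate in each run.
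5. Quantify by phosphorimager, boxing the shifted smear too, because spreading easily passes for a 35% loss. Phosphatase treatment settles doubtful cases.
6. Retest anything about 20% lower in mitosis individually. Save time courses, proteasome inhibition and phosphosite mutants for those that repeat.

First have the student run your three known substrates, alone and pooled, in quadruplicate. This checks both their pipetting and whether pooling hides weak hits. If it does, or replicates scatter by more than about 10%, use pairs or singles in triplicate.

If your weak substrates leave a persistent high band, lysate kinases may be giving them a head start towards a hyperphosphorylated form that escapes destruction. This may apply to few proteins, so test it in the pilot: treat a portion with alkaline phosphatase beads for 30 minutes at 37°C, then remove them on a desalting spin column. Pretreat the pools only if it clearly improves degradation.

The plate reader becomes worthwhile if your clones move easily into a luciferase fusion vector or you expect hundreds more. Tags can mask degrons, though, and for 60 you'd probably finish the gels before the cloning.

Keep the rest of each translation at −80°C so that retests can start straight away.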